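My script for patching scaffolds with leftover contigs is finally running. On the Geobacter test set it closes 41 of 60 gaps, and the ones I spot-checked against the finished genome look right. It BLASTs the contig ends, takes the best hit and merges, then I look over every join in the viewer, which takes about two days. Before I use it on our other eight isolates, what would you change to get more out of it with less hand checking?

I'd make the script test each join against the reads, so you only open the doubtful ones. Taking the best hit is the weak point, because a repeat can match several gaps equally well.

1. Score all 41 Geobacter joins against the finished genome with QUAST or dnadiff. That gives you a benchmark for tuning the rules below.
2. Require hits to both flanks in consistent orientation, starting at about 99% identity (95% for repeats) over 100 aligned bp, or the assembler's k-mer overlap if shorter. The fill should match the estimated gap within three standard deviations of the insert size.
3. Let repeat contigs be reused and have an unaligned tip. A collapsed repeat often ends in the flank of one copy, so true overlaps elsewhere stop short. Trim that tip and keep the unique flank's sequence, counting each overlap once.
4. Flag joins where the runner-up scores within about 5%, or the contig has over 1.5 times median depth.
5. Remap reads to the patched assembly plus unused contigs. Pass joins with at least five uniquely anchored pairs across each junction, steady depth and no cluster of clipped reads.
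6. Run GapFiller or Pilon on the remaining gaps, since some will have no matching contig. Bandage will show those needing a chain of several.

Review the flagged joins and a few passes on the first isolate, then run the other seven. Log every merge so it can be undone. If you need fully closed genomes, Nanopore reads are the better investment, as short pairs won't resolve rRNA operons.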